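More MPP8 on the DNA, so more HUSH: that is how I would have skimmed it. MPP8 belongs to the gene-silencing complex HUSH and is used to map it. But it also binds independently, and can increase at sites that the complex is leaving. One has to measure the defining subunit, TASOR.

My other reading concerned removing microglia, the brain's resident immune cells, from mice by targeting cells that express Tmem119 and Cx3cr1. Some lung macrophages express both and vanish too, so an effect blamed on the brain might begin in the chest. The mechanisms differ, but each inference fails because the tag has a second bearer.

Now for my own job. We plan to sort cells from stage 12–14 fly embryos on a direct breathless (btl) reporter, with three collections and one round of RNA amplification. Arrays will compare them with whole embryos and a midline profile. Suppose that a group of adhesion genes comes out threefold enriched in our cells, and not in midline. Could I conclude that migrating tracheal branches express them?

I would be reading trachea from btl just as others read HUSH from MPP8. And checking only midline resembles checking a mouse's spleen while leaving out its lungs. This reporter is also active in amnioserosa, lateral ectoderm and endoderm, any of which could supply adhesion genes. Even trachealess is enriched only about twofold in such sorts, and amnioserosa transcripts are prominent. I might build a theory of branch migration on genes used in dorsal closure.

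So btl sorting plus a midline control would justify only "enriched in reporter-positive cells", and each candidate would need staining in embryos. For a tracheal profile, I need another enhancer or a pair of labels that meet only in trachea. I'll survey those in whole embryos at high gain at all three stages, then try several gates. Before ordering arrays, I'll want qPCR to show tracheal markers well ahead of those for every other labelled tissue, with mesodermal twist depleted.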